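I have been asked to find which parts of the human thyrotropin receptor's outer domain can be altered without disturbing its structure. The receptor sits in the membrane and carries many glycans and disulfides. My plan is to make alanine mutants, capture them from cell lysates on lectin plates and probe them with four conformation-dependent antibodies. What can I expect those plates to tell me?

Antibody binding describes a protein only as it was prepared and assayed. In hepatitis C envelope protein, also rich in glycans and disulfides, mutants can pass lectin ELISA yet look misfolded by flow cytometry. Neither readout is known to be truer, and my receptor may share the problem.

I'll titrate into the linear range, then test about ten passing mutants, including buried and conserved positions, by both ELISA and flow on fixed, permeabilized cells. All four antibodies below half of wild type means possible misfolding. If the calls agree, I'll keep ELISA, name it in my conclusions and spot-check key mutants. If they differ, I'll withhold any tolerance claim until stability or function supports it.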